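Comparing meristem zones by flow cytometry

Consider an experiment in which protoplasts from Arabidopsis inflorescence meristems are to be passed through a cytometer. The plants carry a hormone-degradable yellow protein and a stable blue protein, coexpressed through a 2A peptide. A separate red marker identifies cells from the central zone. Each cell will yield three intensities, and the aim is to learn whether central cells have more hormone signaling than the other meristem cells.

A lower yellow/blue ratio in the red-positive gate is insufficient evidence of stronger signaling. In intact inflorescence meristems, one 2A reporter has a reduced central ratio even though it lacks a degron. Because the cause is unknown, changing instruments cannot be assumed to remove the effect. Whether it occurs in protoplasts, or with a particular sensor, must be checked.

Prepare a degron-free line with the same promoter, fluorophores, linker and zone marker, with yellow and blue both targeted to the nucleus. Verify expression in the generation sampled. Use the same digestion, detector settings and gates for both lines. Calculate each cell's ratio, divide by the sample mean, and compare central with noncentral cells in each line. This scaling preserves any difference between gates. Confirm separately that hormone lowers the sensor's raw ratio and leaves the control's unchanged.

When the control's gates agree, interpret the sensor directly. When its central gate is lower, treat central signaling as possibly overestimated, and obtain independent evidence before describing it as high.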